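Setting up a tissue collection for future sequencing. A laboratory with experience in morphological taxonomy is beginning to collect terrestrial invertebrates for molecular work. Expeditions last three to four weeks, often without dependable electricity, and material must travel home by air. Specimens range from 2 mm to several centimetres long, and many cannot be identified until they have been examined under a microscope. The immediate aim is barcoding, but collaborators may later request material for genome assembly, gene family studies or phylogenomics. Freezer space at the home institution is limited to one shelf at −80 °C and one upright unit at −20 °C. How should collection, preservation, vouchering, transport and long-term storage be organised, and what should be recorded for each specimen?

Preserve specimens individually in 95 to 100% undenatured ethanol, using ten volumes, piercing large animals and replacing it after a day. Keep tubes shaded. Put tissue from freshly killed duplicates in RNAlater, which tolerates about a week at 25 °C, so collect these last. Keep spare whole animals in ethanol too, since spiders, and possibly other arthropods, can yield transcriptomes after years at room temperature. Test a few before relying on this. Long-read genomes are best made from animals brought home alive and flash frozen.

Keep bodies as vouchers, sampling legs or extracting tiny specimens non-destructively after photography. Arrange permits early, and fly with minimal ethanol under IATA provision A180, with airline agreement, refilling on arrival.

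Reserve −80 °C for RNA and genome material, and −20 °C (spark-free) for ethanol tissues and DNA.

Give each specimen a unique number on an internal label, linked to coordinates, date, collector, habitat, method, permits, identification, photographs and preservation history.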